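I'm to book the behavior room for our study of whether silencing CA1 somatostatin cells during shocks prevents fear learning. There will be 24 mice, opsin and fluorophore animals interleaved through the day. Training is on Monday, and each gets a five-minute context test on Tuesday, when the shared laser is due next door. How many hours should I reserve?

Time of day shouldn't bias the comparison, since the groups are interleaved. But lending the laser means that a condition present at learning can never be present at recall. Recall sometimes depends on recreating such conditions. Our silencing will probably steer the memory toward disinhibited pyramidal cells, which the context alone may fail to rouse. Tuesday's low freezing could then pass for failed learning, when silencing again would have revealed the fear. Other labs get mixed results, so I need time to check ours.

I'll therefore keep the laser. Each mouse gets two minutes off, three on and two off, at Monday's settings and without shocks, in both a novel context and the training context. I'll counterbalance those and put the laser-off test last. I'll also request twelve opsin mice shocked without light, to show whether any rise depends on pairing.

That makes 19 recorded minutes per mouse, or about half an hour with handling, and 18 hours of testing for 36 mice. I'll stagger training across three balanced cohorts and book six hours, with the laser and both contexts, on the day after each.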